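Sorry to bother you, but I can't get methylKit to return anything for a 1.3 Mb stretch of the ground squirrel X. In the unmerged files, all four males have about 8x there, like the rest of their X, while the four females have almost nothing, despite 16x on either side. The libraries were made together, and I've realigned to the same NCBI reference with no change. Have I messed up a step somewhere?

I doubt you've messed up anything. That stretch is most likely Y sequence misassembled into the reference X. Males have one Y, so it gets the same 8x as their single X, while females have none. Realigning to the same reference would reproduce that, and methylKit returns nothing because unite() by default keeps only sites covered in every sample.

To confirm, check whether the reference animal was male, look for assembly gaps at the boundaries, and BLAST the genes for Y matches such as Uty, Ddx3y or Kdm5d. PCR on untreated DNA from both sexes, with region-specific primers and an autosomal control, should give a male-only product. A real X deletion is much less likely, since all four females would need two deleted copies while no male had one.

If it holds up, exclude the interval from your X analysis and sex comparisons, and tell the assembly's submitters. Leave the sequence in the reference so Y reads don't mismap elsewhere. You can still analyse it in males alone. Scan the unmerged files for other candidates, autosomes included, where normalised female depth is below about 30% of male depth. Mismapped reads can lift true Y above that cutoff, so test borderline blocks by PCR too.

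Also check your coverage cutoff, because methRead() defaults to mincov = 10, which would discard much of the male X at 8x. Try 5, with destrand = TRUE in unite() if you have stranded CpG calls, or read in at 3 and use 1 kb tiles.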